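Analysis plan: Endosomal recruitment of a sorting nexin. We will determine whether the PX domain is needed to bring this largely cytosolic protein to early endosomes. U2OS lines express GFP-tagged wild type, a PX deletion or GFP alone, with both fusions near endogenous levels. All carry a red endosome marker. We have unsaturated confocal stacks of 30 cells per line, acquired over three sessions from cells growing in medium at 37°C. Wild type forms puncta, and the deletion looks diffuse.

An image reports targeting efficiency only if both the bound and soluble pools are still present. Fixation and permeabilization can remove soluble protein, making weak recruitment look normal, or erase binding that was real. Our stacks came from growing cells that underwent neither treatment. We can therefore take the diffuse appearance at face value and proceed with routine quantification.

We will subtract background, outline each cell, and define endosomes from the red channel alone, using one threshold rule throughout. Percent targeted will be 100 times the summed GFP signal within endosomes divided by the summed GFP signal in the cell. We will compare the deletion with wild type within each session. GFP alone will show how much signal comes from cytosol overlapping the mask.

A consistent fall toward that baseline will be reported as a requirement for the PX domain in efficient recruitment, although it will not exclude residual binding. Evidence on processing artifacts is mixed, so anyone extending this work to fixed samples should check each construct against these stacks. The present analysis needs no additional experiment.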